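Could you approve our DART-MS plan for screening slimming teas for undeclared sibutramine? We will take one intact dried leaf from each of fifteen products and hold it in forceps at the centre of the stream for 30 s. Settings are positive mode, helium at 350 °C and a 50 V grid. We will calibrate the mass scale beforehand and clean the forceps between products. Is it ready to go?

One thing to consider is that nothing stands between a brittle sample and the opening towards which your gas blows. Heating loosens bits of such samples, and the flow deposits them where they can bleed into later spectra. Debris from one adulterated tea could therefore incriminate the products that follow it, however clean your forceps are.

Please change that step before running. Dried leaves can burn and drop particles into the inlet even when whole, so treat them with the care you would give a powder. With gloves on, fold a 7 cm filter paper in half twice, place 10 mg of leaf at the tip and clamp the cone shut, tip on the gas axis. It confines the solids and lets desorbed compounds through. Start from your present settings, and run an empty cone at the outset and after every strong hit.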